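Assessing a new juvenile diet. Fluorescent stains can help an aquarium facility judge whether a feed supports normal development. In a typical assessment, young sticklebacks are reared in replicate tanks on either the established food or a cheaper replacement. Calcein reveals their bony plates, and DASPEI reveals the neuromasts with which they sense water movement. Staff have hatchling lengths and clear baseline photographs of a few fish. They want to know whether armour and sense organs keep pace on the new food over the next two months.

The most important decision is which animals supply the neuromast counts. Rechecking the same fish with both dyes seems economical, but sticklebacks are reported to stain unreliably after repeated DASPEI. Falsely low counts could make an adequate feed look poor, or obscure a real difference by degrading the measurements on both diets. Losses may not even look odd, since the first neuromast on each plate normally fades from view. Good baseline photographs say nothing about later exposures.

First, reserve about eight fish per diet for following bone, and house them singly from a week after hatching. Once a week, give them 10 minutes in 0.2% calcein and two washes, then image them lightly anaesthetised. This can continue for about two months. These animals receive no DASPEI.

Second, take about four fish per diet each week that have never been in DASPEI, spreading the sampling across tanks. Stain them with calcein, wait one or two days, and give them 15 minutes in 0.025% DASPEI. Rinse and image them, having confirmed that your FITC and Texas Red filters distinguish the signals. Move them to a retirement tank, along with the baseline fish, so that they cannot be netted again.

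Third, note age and length and examine every segment. Any sliver of calcified plate counts. Record neuromasts as absent, solely on the midline or extending off it, using the plate ridge or nearby neuromasts as the reference.

Finally, compare plate gain over time in the followed fish, and neuromast patterns at equal plate counts in the sampled fish. This helps distinguish generally slow development from a specific sensory delay.

The size and cause of the staining problem are unknown, results differ among laboratories, and other species or dyes may be unaffected. Check locally by running the whole repeated schedule alongside stage-matched siblings stained for the first time at each session.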